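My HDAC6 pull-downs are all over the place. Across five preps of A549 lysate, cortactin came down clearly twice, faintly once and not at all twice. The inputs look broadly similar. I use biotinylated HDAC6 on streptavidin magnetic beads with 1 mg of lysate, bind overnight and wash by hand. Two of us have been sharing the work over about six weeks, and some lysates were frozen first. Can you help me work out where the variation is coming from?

My best bet is the lysate, especially fresh versus frozen, because similar inputs can hide differences in aggregation or cortactin acetylation. First, line up the five results against freezing, operator and date.

1. If failures follow freezing, use fresh lysate from cells harvested at matched confluence.
2. If they follow the operator, washing is probably stripping a weak interaction. Agree on three cold 1 ml washes of one minute each.
3. If later preps are worse, suspect ageing HDAC6 and switch to single-use aliquots stored at -80 °C.

If no pattern emerges, split one lysate, snap-freeze and thaw half, and both process each half that day. Bind for two hours at 4 °C to limit degradation, include beads alone, and quantify cortactin against recovered bait.

If capture stays weak, cortactin may already be deacetylated at harvest and bind poorly. Compare untreated cells with cells pretreated with tubastatin A, removing the inhibitor before binding because it could block the bait.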